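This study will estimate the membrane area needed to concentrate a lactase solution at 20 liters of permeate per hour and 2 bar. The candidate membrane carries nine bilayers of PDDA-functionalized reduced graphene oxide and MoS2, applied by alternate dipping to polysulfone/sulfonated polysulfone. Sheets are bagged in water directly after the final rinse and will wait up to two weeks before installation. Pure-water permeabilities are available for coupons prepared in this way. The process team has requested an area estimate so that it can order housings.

The sheets enter water without ever having been dried. Such coatings can partly detach from this support, and exposed patches raise permeability while letting solute through. Sizing from the existing values could therefore give a unit that is too small and also leaks enzyme. We will base the estimate on new coupons.

1. We will deposit nine bilayers from size-matched nanosheets, allowing 15 minutes per layer at 0.5 g/L and pH 7 and rinsing after each.
2. Before any storage, we will dry the coupons at 60 °C for 10 minutes. This is the essential change. We will avoid complete drying, which would destroy the support's permeability.
3. We will immerse these coupons and undried controls in separate vessels and record any floating brown film or bare areas. Support for this treatment is visual and limited to one drying condition, so we will adopt the mildest drying that stops detachment in our hands.
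4. We will calculate permeability as volume/(area × time × pressure) for coated and bare supports, each dried and undried. A decline of around a fifth is expected with this polycation. Any loss beyond that of the bare support will be read as possible MoS2 restacking.
5. We will measure steady-state polyethylene glycol rejection, 1 − (permeate concentration/feed concentration), before and after two weeks in water. A preparation will qualify only if it keeps both its coverage and its rejection, however high its flux.
6. We will calculate area as required flow/(permeability × pressure). Here the area in square meters is 10 divided by the qualifying preparation's permeability after storage, in L/m²/h/bar.

That area is a lower bound, because protein feeds generally filter more slowly than water. We will confirm flux and enzyme retention with the real solution before housings are ordered, and production sheets will receive the same drying step before bagging.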